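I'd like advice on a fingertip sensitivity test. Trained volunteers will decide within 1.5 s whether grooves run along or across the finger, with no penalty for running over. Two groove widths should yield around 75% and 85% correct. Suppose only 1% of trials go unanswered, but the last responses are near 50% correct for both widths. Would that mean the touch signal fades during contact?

Most people would first dismiss the time limit, given so few misses, and blame the skin. But in visual motion judgements with short, practised deadlines, estimated accuracy can approach chance across difficulties with hardly any misses, perhaps through relaxed evidence requirements or last-moment guesses. Not every lab finds this, and touch needs its own check. Put confidence intervals on accuracy plotted against response time, tally misses, and add blocks without a deadline. If the drop at matching times disappears there, attribute it to the window. Until then, don't conclude that sensation fades.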